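Why would a reproducible negative be wrong? I've been reading about chloroquine, which can lower the number of antigen-presenting molecules on dendritic cells. The customary control, adding preprocessed peptide and watching T cells respond, misses the loss, probably because that much peptide gives a maximal response regardless.

Then there is a kinase that reduces the loading of immune proteins onto the compartments where parasites live. After routine, heavy interferon treatment it seems inert, possibly because its targets swamp it. Near the threshold dose, its effect appears. In both cases the system is pushed so hard that a real difference fails to register.

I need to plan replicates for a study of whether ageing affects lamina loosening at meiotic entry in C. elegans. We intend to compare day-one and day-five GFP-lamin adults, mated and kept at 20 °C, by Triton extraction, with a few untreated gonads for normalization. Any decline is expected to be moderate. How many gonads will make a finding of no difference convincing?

I'd be seeking a modest loss with a forceful assay. If both groups exceed what it requires, more samples will only measure the same ceiling more precisely. Triton resembles the excess peptide or interferon, and older worms might keep enough phosphorylation to extract fully. I could end up confidently denying a real decline. For ageing that is only a suspicion, and unlike interferon, detergent has no gentler dose that I know to work.

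What I do know is that extraction misses a two-site lamin mutant whose rim-to-interior ratio largely fails to fall at meiotic entry. My untreated gonads therefore need full replication as a main readout. I'll pilot four per age, measuring background-corrected ratios in single equatorial planes and dividing each gonad's transition-zone mean by its mitotic mean. The variance between gonads will set the final number, and I'll report no detectable change only if this measure and extraction both agree across ages.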